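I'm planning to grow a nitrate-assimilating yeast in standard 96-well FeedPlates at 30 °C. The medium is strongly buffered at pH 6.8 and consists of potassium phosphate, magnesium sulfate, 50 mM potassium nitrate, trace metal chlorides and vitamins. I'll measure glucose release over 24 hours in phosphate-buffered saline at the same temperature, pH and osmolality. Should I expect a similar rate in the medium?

You are letting a simpler solution speak for the real one, so it's worth asking whether anything you've dropped acts on the plate. Matching physical conditions cannot cover for a chemical effect. The known offender for this matrix is ammonium, which at about 20 mM and above halves measurable delivery, perhaps because ammonia reacts with the trapped glucose. A buffer lacking it then predicts twice the real feed.

For that to happen, the medium has to contain ammonium. Yours supplies its nitrogen as potassium nitrate, which causes no such reduction, and you have already matched temperature, pH and osmolality. So yes, expect a similar rate, allowing for the usual scatter of about 10% between wells. Run the saline calibration as planned and use its slope and intercept for your cultures.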